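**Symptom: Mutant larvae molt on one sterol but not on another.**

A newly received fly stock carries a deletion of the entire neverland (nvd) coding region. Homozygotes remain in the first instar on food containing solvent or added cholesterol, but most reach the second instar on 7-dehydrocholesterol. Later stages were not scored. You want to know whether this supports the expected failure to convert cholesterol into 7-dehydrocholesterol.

Surplus substrate can drive an extra molt through a defective step only if that step retains some activity. This happens after RNAi, where a broadly weakened pathway may still produce second instars, and precursors must be compared with ecdysone at the third instar. Your stock has lost the whole coding region, so the larvae cannot make any enzyme for extra cholesterol to push. Read the result in the ordinary way. The product permits molting and the substrate does not, which supports a block between them. Record the stock as behaving as expected.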